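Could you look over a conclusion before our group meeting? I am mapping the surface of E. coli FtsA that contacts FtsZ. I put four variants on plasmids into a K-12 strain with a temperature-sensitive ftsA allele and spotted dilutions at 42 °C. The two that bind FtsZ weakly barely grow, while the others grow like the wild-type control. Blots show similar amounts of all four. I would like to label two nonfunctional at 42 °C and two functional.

Scoring those spots directly assumes that heat removes the host's FtsA. It may instead remain on FtsZ and crowd out weak binders, however well expressed, so even "nonfunctional at 42 °C" overreaches. FtsA also polymerizes, so resident subunits could be propping up your healthy variants.

Move all four plasmids and your controls into an FtsA depletion strain. Verify loss of the chromosomal product with a blot that tells it from the variants, then spot again at 42 °C and assign labels from those plates. Reports of such bias conflict, so compare the two strains to see whether FtsA is affected.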